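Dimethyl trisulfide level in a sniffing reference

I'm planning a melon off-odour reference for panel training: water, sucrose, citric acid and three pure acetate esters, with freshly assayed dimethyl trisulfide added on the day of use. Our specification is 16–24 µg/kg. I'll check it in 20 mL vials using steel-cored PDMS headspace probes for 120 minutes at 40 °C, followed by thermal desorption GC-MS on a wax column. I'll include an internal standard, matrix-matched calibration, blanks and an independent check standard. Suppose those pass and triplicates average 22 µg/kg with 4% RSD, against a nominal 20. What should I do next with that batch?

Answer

The main thing to settle is whether your method could report dimethyl trisulfide that isn't in the liquid. Two hours of warm sampling with steel present, followed by hot desorption, can oxidise methanethiol to the disulfide and, given a further sulfur source, the trisulfide, though results differ between labs on whether steel-cored probes inflate these signals. That would deserve attention in real melon, which contains methionine and other sulfur compounds. Your mixture, though, is water, sugar, citric acid and pure acetate esters. The only sulfur is in the freshly assayed compound you added, so there is no precursor pool to inflate the result.

Loss is more plausible, since the trisulfide can break down on hot metal. However, your calibrants meet the same probes and desorption conditions, so a reproducible loss is built into the calibration. An erratic one should show up as scattered replicates or a failed check standard. Likewise, any effect of sucrose or esters on partitioning is covered by matrix matching, and PDMS absorbs into its bulk, leaving little scope for competition between volatiles.

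Then there is the gap between 22 and 20. Your RSD gives a standard deviation of about 0.9 µg/kg and a standard error near 0.5. Even with only three measurements, the one-sided 95% upper bound from repeatability is about 23.5, below your limit. Calibration adds some uncertainty, but the nominal addition independently points to the middle of the range. A 10% difference is unremarkable at this trace level, and adjusting the batch would just introduce another handling error.

Could the level drift before the panel smells it? The compound is volatile, but same-day preparation leaves little time for loss from a closed container, and an acidic solution without added thiols offers little for it to react with.

If the results come out as you describe, I would be confident that the batch meets specification. Record it as 22 µg/kg, release it, and use it for that day's training in your usual capped sniffing vessels.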